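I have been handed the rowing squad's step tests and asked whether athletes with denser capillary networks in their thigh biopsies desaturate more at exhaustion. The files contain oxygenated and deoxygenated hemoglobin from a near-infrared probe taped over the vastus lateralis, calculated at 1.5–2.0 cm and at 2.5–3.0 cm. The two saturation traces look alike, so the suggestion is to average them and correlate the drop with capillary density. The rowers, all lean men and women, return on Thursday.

This correlation depends on differences between rowers being differences in muscle, and matching traces cannot assure me of that. The calculation uses the slope of log amplitude against distance. Thin absorbers such as pigment mostly shift the intercept and cancel, but millimeters of fat lie within the volume both pairs sample. Fat resembles muscle in saturation at rest and changes less with effort, so it can shrink both drops together, even in lean people.

First, I need adipose thickness at the probe site for every rower. That is Thursday's priority.

Second, I will calculate HbT = HbO + HbR, which includes myoglobin, and SmO2 = 100 × HbO/HbT, keeping the pairs separate.

Third, I will define the fall as SmO2 during light rowing minus SmO2 at exhaustion. Starting from rest could bring in changes in blood flow and tissue geometry as movement begins.

Fourth, I will calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive value suggests layering even where saturations match.

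Fifth, I will plot and fit fall = a + b × thickness for each pair, reporting b with its confidence interval. A negative slope supports dilution, although I must check whether sex or fitness explains it. A flat slope in one small, lean squad would be inconclusive.

Then I can turn to the biopsies. If falls depend on thickness, I will call them probably attenuated and include thickness alongside capillary density in the model. Otherwise, leaner rowers who also have more capillaries could produce a convincing but partly optical association.

The evidence for this effect is limited, correlational and from the rectus femoris, so our muscle needs its own check. Without a muscle-only reference, I cannot turn b into a correction factor. If Thursday's measurements fall through, my report must say that fat's contribution is unknown.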